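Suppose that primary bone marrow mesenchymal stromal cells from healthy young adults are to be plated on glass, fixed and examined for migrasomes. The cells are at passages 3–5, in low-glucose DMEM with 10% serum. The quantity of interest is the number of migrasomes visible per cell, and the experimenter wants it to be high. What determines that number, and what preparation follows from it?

The cells will be fixed, so the image records only the migrasomes present at one moment:

Number present = number formed − number detached or otherwise lost.

Consider formation first. Migrasomes grow on retraction fibres, and crawling cells leave such fibres, which is why fibronectin is the usual coating. But a stationary MSC can also leave fibres by withdrawing its edge, and migrasomes develop on those too. A coating chosen for migration therefore need not give the highest count.

The equation cannot tell us which coating does, but the answer for these cells is known. At 24 hours, poly-L-lysine gives more per cell than fibronectin, laminins, collagen IV or bare glass. It may hold cells and fibres more tightly, or it may cause more retraction or longer fibres. Neither explanation has been demonstrated.

Now consider loss. On fibronectin, migrasomes per cell decline from 24 to 72 hours while detached ones increase, so waiting does not build up the count. The peak on poly-L-lysine has not been located, which makes 24 hours, when the advantage is known, the sensible choice.

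The procedure follows.

1. Coat glass with poly-L-lysine at 5 µg/cm². The first time, also plate the same cells on fibronectin at 5 µg/cm².
2. Fix at about 24 hours.
3. Stain with fluorescent wheat germ agglutinin and find swellings along fibres, at branch points and at tips.
4. Confirm their identity with TSPAN4 staining, using fibronectin as the positive control.
5. Count lectin-stained migrasomes on at least 50 cells per coating, and repeat in an independent culture.

Since this count concerns only what is present at fixation, it predicts neither harvest nor function. Keep fibronectin for migration trails and for chemoattraction or uptake assays. For imaging more per cell, adopt poly-L-lysine, reverting only if your own count is no higher.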